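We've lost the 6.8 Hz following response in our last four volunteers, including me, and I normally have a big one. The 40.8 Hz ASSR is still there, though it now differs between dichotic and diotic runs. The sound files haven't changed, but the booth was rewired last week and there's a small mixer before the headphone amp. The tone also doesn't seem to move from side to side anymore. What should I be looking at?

The mixer is probably summing left and right to mono. That removes the interaural phase difference, and with it the movement and the 6.8 Hz response. The envelope survives, but the dichotic carriers partly cancel, which explains the ASSR difference.

Play a left-only file, then a right-only one. If either reaches both ears, pan the two inputs hard left and right, release any mono button, and check for a mono aux output, cable or adapter. If that fails, connect the sound card straight to the amp and check the amp's and computer's mono settings.

Once the tone moves again, recalibrate each ear, check polarity and record yourself. Flag every session since the rewiring, as the dichotic runs will need repeating.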